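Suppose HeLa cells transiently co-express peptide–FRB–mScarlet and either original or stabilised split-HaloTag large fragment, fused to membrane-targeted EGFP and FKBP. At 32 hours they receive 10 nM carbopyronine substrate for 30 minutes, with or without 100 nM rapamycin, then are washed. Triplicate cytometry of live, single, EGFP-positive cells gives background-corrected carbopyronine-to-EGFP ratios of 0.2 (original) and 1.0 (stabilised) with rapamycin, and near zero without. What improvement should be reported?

Rapamycin brings FKBP and FRB together, allowing the peptide to complete the HaloTag large fragment. The restored enzyme attaches the carbopyronine substrate covalently, so the signal remaining after washing records labelling during the 30-minute pulse. EGFP is part of the same polypeptide as the large fragment and reports how much of it each cell contains.

Could the stabilised version look better simply because more of it accumulates? That would raise the raw carbopyronine signal, but it would raise EGFP too, and the ratio already corrects for this. The peptide construct is also the same in both groups. The near-zero values without rapamycin show that both versions still need induced proximity to label appreciably.

The comparison is therefore 1.0 ÷ 0.2 = 5. Report that the stabilised fragment gives fivefold higher rapamycin-induced labelling per unit of expressed fusion protein under these conditions (10 nM substrate for 30 minutes), with negligible background for either version.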